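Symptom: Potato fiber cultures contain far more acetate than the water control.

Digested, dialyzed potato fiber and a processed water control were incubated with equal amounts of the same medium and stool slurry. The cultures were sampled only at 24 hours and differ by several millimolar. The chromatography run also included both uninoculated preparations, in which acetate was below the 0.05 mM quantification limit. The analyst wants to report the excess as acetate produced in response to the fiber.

Diagnosis: Nothing is wrong, and ordinary endpoint subtraction is appropriate.

An excess over a water control misleads when the food preparation brings acid into the culture, which can happen even after thorough dialysis. The food culture then begins above the control, and that initial gap gets counted as production.

Here, the preparations that went into the cultures were assayed, and both held less than 0.05 mM acetate. Dilution into the medium made their contributions smaller still. Any acetate from the medium or stool entered both sets of cultures equally and cancels. The possible starting gap is therefore negligible beside a difference of several millimolar.

Action: Subtract the mean 24-hour concentration in the controls from the mean in the fiber cultures. Report the result, with its uncertainty across replicates, as additional net acetate production due to the fiber. Use the word "net" because the community may consume some of what it makes. Include the assay of the uninoculated preparations in the methods. There is no need to repeat the fermentation.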